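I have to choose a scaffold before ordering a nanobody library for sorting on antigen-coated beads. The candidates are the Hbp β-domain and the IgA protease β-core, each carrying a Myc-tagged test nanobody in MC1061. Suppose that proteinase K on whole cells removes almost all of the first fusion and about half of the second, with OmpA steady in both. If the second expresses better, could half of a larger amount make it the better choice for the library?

Choose a scaffold only once its fusion loss clearly beats SurA loss in the same samples and its unpermeabilized cells stain with anti-Myc. You cannot treat the missing half as usable surface nanobody. With these fusions in MC1061, digestion can strip out nearly half of periplasmic SurA while OmpA looks fine. The IgA protease fusion falls about equally and doesn't stain, leaving its display unproven, whereas the Hbp fusion passes both tests. Reprobe your mock and digested samples for SurA, stain fresh cells, and order the library in Hbp once it passes in your hands.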